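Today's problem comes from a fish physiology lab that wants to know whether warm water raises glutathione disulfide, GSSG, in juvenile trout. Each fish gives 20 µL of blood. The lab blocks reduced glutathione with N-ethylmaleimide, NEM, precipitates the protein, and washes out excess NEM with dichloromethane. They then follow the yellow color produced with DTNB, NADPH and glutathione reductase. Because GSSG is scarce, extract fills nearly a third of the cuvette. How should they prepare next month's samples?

Replace the dichloromethane with 1-octanol, and extract three times with five volumes. For 150 µL of acid supernatant, that means adding 750 µL, shaking for two minutes, spinning for 30 seconds at 10,000 × g, and discarding the upper layer. Each round removes about 80% of the NEM, so less than 1% survives. You can then neutralize and assay without evaporating anything.

Why change a wash that removes NEM perfectly well? Your signal is an enzyme rate, and dichloromethane costs you about half of it, probably because some dissolves in the water and follows it into the cuvette. Chloroform is worse, and ethyl acetate is worse still. Octanol hardly dissolves in water and leaves you about 95%.

Against unextracted standards, those dichloromethane samples would read roughly twofold low. Extracting the standards too corrects the bias, but the lost signal stays lost. So use octanol, and process the standards identically.

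These figures apply to yeast reductase, and the procedure was developed for human blood. For trout, check spike recovery and replicate precision first.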